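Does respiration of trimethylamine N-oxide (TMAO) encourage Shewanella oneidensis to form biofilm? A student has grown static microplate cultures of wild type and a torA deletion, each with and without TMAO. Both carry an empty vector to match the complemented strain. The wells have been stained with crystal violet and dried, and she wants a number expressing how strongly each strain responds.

Most people would dissolve everything and divide treated by untreated absorbance. Consider what that ratio contains.

An untreated well holds interface stain R and bottom stain B. If TMAO multiplies only the oxygen-poor bottom population by k, then

total ratio = (R + kB)/(R + B) = 1 + f(k − 1), where f = B/(R + B).

Suppose k = 5, B = 1 and R = 3. The total doubles. If carrying a vector raises R to 19, identical bottom growth gives just 1.2, easily lost in scatter. Vectors can inflate rings, although how commonly is unknown.

Two requirements follow. To detect a shifted R, include plasmid-free wild type and mutant under both conditions. To recover k, measure B alone: before adding solvent, photograph from below and from the side, score the regions independently, and compare treated with untreated bottoms.

Extracting bottom and wall successively could also give amounts, each equal to (A590 − blank) × dilution × extraction volume. That approach is untested. Rely on imaging unless a pilot clears the bottom, spares the ring and reproduces whole-well totals.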